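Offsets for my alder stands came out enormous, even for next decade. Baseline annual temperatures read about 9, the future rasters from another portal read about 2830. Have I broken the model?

Your model is probably fine, and this looks like a units mismatch. A value of 2830 fits kelvin multiplied by ten: 283.0 K is 9.85 °C, a plausible near-term value against a baseline of 9 °C. Some CHELSA products are stored this way.

1. Confirm the units, scale and offset in the portal's documentation, then divide by 10 and subtract 273.15.
2. Check each remaining layer separately. Temperature differences, such as diurnal and annual range, may need rescaling but never the subtraction. Seasonality and precipitation can have their own scale factors.
3. Map future minus baseline. Expect warming of roughly 0.5 to 2.5 °C, depending on your baseline period.
4. Recalculate the offsets. If you standardised the predictors, use the baseline means and standard deviations for the future layers too. You needn't refit unless the baseline changes.

If the difference map shows patches of cooling or sharp changes along ridges, the portals probably downscale differently. In that case, take both periods from one source and refit.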